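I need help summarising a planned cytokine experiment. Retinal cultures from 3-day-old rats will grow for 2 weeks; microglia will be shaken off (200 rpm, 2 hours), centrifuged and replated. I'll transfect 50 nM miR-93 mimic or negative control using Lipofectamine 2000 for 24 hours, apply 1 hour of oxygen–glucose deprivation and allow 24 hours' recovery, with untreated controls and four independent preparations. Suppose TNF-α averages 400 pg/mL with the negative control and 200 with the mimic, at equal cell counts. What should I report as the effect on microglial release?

Let's start with the comparison that isolates the mimic. Both transfected groups receive Lipofectamine, 50 nM RNA, oxygen–glucose deprivation and the same recovery. Their difference is 200 pg/mL, and with equal cell counts and matched medium volumes, we can't explain it by having fewer cells to secrete.

Can we call that TNF-α microglial? We began with mixed retinal cultures, so some Müller cells or astrocytes could come across. But shaking selects the loosely attached microglia and leaves most of the adherent layer behind, and microglia are much stronger TNF-α producers. For contaminants to account for the whole drop, they would have to supply at least half of the control signal and then be silenced by the mimic. That is implausible for a small minority of cells. An Iba1 or CD11b stain would document the enrichment.

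We should also consider that lipid-delivered RNA can activate microglia. This could raise the starting level, but the negative control carries the same reagent and RNA load. It would have to be substantially more stimulatory than the mimic to create a twofold gap, and nothing here suggests that. It is the reason we use the transfected control as our denominator, with untreated cells showing the resting level.

So we report that the miR-93 mimic reduced TNF-α release from cultured rat retinal microglia after oxygen–glucose deprivation by 50% relative to the negative control, from 400 to 200 pg/mL, at equal cell counts and after 24 hours' recovery. We attach a confidence interval from the four preparations, paired by preparation. That percentage describes total accumulated TNF-α, so we needn't subtract the untreated value.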